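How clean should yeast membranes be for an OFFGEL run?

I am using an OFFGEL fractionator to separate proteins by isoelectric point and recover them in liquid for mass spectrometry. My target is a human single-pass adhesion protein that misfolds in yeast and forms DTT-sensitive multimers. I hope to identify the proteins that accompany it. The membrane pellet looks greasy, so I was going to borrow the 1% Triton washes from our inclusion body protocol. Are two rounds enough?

Accepted answer: Do not use Triton at all. Your fractionator needs dissolved protein just as a 2D gel does. Anchored, disulfide-linked aggregates that would dissolve from untreated membranes can clump further in Triton, after which they need SDS or guanidine hydrochloride plus reductant. Neither suits focusing, and your clarified sample could contain very little target.

Make a detergent-free lysate, clear it briefly at 800 × g, and bring down the membranes for 45 minutes at 16,000 × g in the cold. If you want a rinse, use lysis buffer. Avoid 1 M NaCl here, as it may strip chaperones you hope to identify.

Then go straight to 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The DTT is indispensable. Mix at room temperature for an hour and spin as before, but at 20°C. Adjust the supernatant to your instrument's loading volume and ampholyte requirements.

This behavior has not been widely tested, so boil the leftover pellet in 4% SDS with DTT and immunoblot it against an equal proportion of supernatant. Probe the collected fractions too, since dissolved protein can still focus poorly.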